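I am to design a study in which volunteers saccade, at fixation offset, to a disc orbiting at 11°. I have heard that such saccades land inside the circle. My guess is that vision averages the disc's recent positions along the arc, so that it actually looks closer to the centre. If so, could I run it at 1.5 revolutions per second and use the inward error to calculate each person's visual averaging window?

I can count on the inward error, but I can't build on my explanation. A smeared position signal is possible, yet the likelier cause lies in planning or executing the saccade. My calculation would assume that the eye lands where the disc is seen, so I might be relabelling a motor error as a visual time constant. Any claim about appearance needs a separate perceptual judgement.

For measuring landing points, 1.5 rev/s is too fast. It is below the attentional tracking limit, but would still cost roughly two fifths of the amplitude. Since the loss appears to go with linear speed, I should try about 20°/s, which is 20/(2π × 11), or 0.29 rev/s.

I'll pilot around that value, comparing each volunteer's gain (amplitude/radius) with interleaved stationary trials. The disc will vanish at saccade onset, and short saccades will stay in the data. Direction needs separate treatment, because a limit that preserves amplitude still leaves lag and scatter.

I am dropping the averaging-window estimate and designing this as a slower study of saccade accuracy.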